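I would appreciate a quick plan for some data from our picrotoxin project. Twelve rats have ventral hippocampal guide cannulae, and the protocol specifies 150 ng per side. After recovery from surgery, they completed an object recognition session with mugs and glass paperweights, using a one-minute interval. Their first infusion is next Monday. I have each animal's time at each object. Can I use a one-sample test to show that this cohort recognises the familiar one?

Yes. Ventral picrotoxin at that dose can trigger seizure-related signs and curtail sampling, which muddies scores collected after infusion. Your session preceded any dosing, so the drug cannot have affected it.

Apply your usual exclusions, calculate (novel − familiar)/(novel + familiar) per rat, and test the mean against zero. With objects and positions counterbalanced, a reliably positive value supports recognition. These data need nothing further.

Experience with that dose differs between laboratories, so check its tolerability in your own rats when dosing begins.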